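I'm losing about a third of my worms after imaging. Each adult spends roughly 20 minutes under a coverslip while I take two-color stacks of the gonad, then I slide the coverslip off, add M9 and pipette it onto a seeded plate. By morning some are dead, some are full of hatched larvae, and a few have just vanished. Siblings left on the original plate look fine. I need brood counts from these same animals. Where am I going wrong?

My best bet is mechanical injury, especially from sliding off the coverslip. Shearing a compressed adult can rupture it or damage the vulva, so it can't lay and its eggs hatch inside. The missing worms may have stuck in the pipette tip or crawled up the plate wall and dried out.

I'd make these changes, in this order:

1. Add M9 before touching the coverslip. Run 50 to 100 µL under the edge, let the glass float, then lift it with forceps under the dissecting scope.
2. Reduce squeezing and drying. Use a fresh, moist 2 to 3% agarose pad if you anesthetize, and support the coverslip with dabs of petroleum jelly. Mount only one or two animals at a time so none are kept waiting.
3. Transfer with an eyelash or glass pipette, or rinse plastic tips in M9 with 0.01% Triton X-100 to prevent sticking. Put each worm beside a small central lawn and confirm that it arrived.
4. If you use azide, switch to about 1 mM levamisole and rinse it off in a drop of M9. Azide is hard on the germline as well as the worm.
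5. Trim the light dose with lower power and fewer planes, especially in the shorter wavelength channel.

To find the culprit in one session, compare about ten worms each that are only transferred, mounted for 20 minutes without illumination, or mounted and imaged. Losses in all three groups implicate transfer, losses in both mounted groups implicate the mount or drug, and losses only after imaging implicate light. Check at one hour for crawling and vulval damage, then again next morning.

Keep those controls for your brood counts, because survivors can still have reduced fertility. Move each mother to a fresh plate daily, and record bagged, dead and missing animals separately, since dropping them silently could bias the result. If losses persist, shorten the time mounted to ten minutes or borrow a microfluidic trap.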